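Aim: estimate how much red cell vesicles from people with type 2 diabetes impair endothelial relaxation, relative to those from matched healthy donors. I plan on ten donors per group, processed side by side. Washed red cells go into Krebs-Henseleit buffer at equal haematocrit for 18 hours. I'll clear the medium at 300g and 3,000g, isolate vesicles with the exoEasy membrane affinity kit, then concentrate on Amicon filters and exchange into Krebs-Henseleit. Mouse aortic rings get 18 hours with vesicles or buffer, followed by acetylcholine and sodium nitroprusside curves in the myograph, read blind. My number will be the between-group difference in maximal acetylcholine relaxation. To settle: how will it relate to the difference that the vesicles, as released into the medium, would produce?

Your myograph reports how much NO the endothelium supplies and how well the muscle responds, so anything in the preparation that injures endothelium or scavenges NO could mimic a vesicle effect. The nitroprusside curves will help separate out changes in the muscle's response.

Kit residue is one candidate, since the elution buffer is not physiological. However, you exchange it into Krebs-Henseleit, and whatever remains should be similar in both groups. If diabetic vesicles were no more harmful than healthy ones, residue would leave both groups equally below the buffer control, with a difference near zero. It would hide a real difference only if it badly depressed relaxation in both, which you would see.

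Free haemoglobin could be more troublesome, because diabetic cells may lyse more and an Amicon filter can retain it. But most soluble haemoglobin should pass through the affinity membrane and its wash, and the rings are then tested in fresh buffer. Enough would have to survive both steps, and differ between groups, to blunt relaxation. That seems unlikely, and persistent NO scavenging would tend to shift the nitroprusside curve too.

The isolation will also lose some vesicles and may favour certain subsets. To create or reverse a difference, it would have to treat the two groups' vesicles very differently. These are vesicles from the same cell type, captured by broad membrane properties from a simple medium without plasma, so I see little reason to expect that.

I would expect your number to reflect a real difference between the released vesicles, in the same direction and of broadly similar size at a comparable dose, rather than an isolation artefact. Its exact size depends on recovery and how far you concentrate, so give each ring material from the same volume of conditioned medium, record particle recovery, and report the difference at that dose.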